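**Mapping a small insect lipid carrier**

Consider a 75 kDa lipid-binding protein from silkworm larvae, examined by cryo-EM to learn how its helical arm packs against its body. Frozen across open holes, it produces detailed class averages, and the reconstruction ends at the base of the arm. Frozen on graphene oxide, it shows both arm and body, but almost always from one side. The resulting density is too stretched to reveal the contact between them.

Tilting sacrifices signal, so first search the open-hole data, where armless particles may conceal whole ones in other orientations. Take all picks, including rejects, remove the dominant armless classes, and repeat 2D classification with more classes until no new complete views appear. Keep detailed classes showing the arm, however small; 3D classification may sort them less accurately. If their views complement those on graphene oxide, merge and refine. Evidence for this approach is limited, so check your own yield. Failing that, test a 30–35° tilt, which sometimes helps even proteins this small.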